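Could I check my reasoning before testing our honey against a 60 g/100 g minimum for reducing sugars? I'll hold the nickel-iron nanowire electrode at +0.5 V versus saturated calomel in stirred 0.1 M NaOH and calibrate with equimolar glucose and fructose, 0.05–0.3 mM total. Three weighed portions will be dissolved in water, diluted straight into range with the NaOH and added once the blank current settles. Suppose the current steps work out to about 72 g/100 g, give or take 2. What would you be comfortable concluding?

Let's follow the sugar from the jar. Glucose and fructose dissolve completely, with no extraction to leave them behind. In NaOH they slowly interconvert and degrade, but prompt measurement keeps losses small, and losses would tend to understate our result. At the electrode, nickel oxyhydroxide oxidises both, and our equimolar standard reasonably matches honey.

What else contributes current? Ascorbate and phenolics can, but they are trace constituents, while organic acids and salts total roughly 1% or less. Dilution leaves them far too scarce to alter the electrolyte. To turn a failing honey into 72, they would need to mimic more than 12 g of sugar per 100 g, which is implausible.

Sucrose also oxidises on nickel despite being non-reducing. However, ordinary honey contains only a few percent at most, and it generally responds less per gram, so it cannot bridge that gap either. That would take an unusually sucrose-rich or heavily adulterated sample, which nothing here suggests.

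We can comfortably conclude that the honey meets the 60 g/100 g minimum, with about 72 ± 2 g/100 g expressed as glucose and fructose equivalents.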